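Dear colleague,

When does a trusted indicator stop deserving trust? Fly geneticists follow the growth regulator Yorkie through two of its products. Overactive TOR signalling lowers both, yet Yorkie's transcriptional activity shows no detectable fall. Both products oppose cell death, so a death-promoting response may be suppressing them directly.

Bacteriologists meet something similar when Vibrio loses its efflux pumps. A gene normally taken to announce iron starvation turns on, but the trigger is stress in the cell envelope, and deleting the stress regulator abolishes the rise. Each indicator has more than one master. Now consider your proposal.

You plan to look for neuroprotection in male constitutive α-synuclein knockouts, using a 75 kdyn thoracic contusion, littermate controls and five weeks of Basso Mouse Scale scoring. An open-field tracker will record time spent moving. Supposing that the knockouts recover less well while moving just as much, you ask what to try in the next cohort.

Your indicator also answers to several influences, and the deletion can shift one that you never meant to measure. Spared tissue is your Yorkie or your iron, and the second influence is probably dopamine drive to the injured cord. These knockouts can lose two points while keeping more axons, so you might abandon real protection. Normal movement time doesn't exclude this.

You may be inclined to keep dopaminergic drugs away from such mice, but use one as a probe. On days 7 and 14, score both genotypes before and 15 minutes after SKF-81297, a D1/D5 agonist, at 1 mg/kg intraperitoneally, with randomised vehicle groups. Selective, temporary improvement without extra activity would suggest underdriven circuits. Count axons separately to settle protection.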